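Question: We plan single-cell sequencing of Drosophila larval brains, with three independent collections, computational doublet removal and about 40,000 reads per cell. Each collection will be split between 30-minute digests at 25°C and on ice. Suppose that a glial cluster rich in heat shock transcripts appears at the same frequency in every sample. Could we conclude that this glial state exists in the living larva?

Best answer: Many would first suspect a one-off bad preparation, but recurrence in three independent collections would dispose of that. What replication can't address is that all your cells are torn from their neighbours while still able to respond. A consistent insult can produce a consistent state, which then looks like an inherent property. Muscle precursor cells offer an example: transfected in suspension, they seem poor at forming fibres, possibly owing to handling stress, yet they do much better when transfected attached.

For you, dissociation is the shared insult and the cluster is the possible response. If some glia react especially strongly, you could end up naming a subtype that arises only in the tube.

So no, its origin would be unresolved. Ice slows transcription, but in zebrafish larvae it still permits heat shock induction and brings on additional cold-specific genes. That evidence comes from one system, so test it in flies.

Start with 10 mM 4-thiouridine in both digests, kept dark. Use an unlabelled digest to check background and whether the dose alters expression, and label intact brains equally long to spot fast-turnover genes. Following methanol fixation and iodoacetamide treatment, drop molecules with at least two T-to-C conversions and repeat the clustering unchanged. If the cluster merges with other glia, that points to induction. If it persists, report it cautiously, because some new molecules escape labelling.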